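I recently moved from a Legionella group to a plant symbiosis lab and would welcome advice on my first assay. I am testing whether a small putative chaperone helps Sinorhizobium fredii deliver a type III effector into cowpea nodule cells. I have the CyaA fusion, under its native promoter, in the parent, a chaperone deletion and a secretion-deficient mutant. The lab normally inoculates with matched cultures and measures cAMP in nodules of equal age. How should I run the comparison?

Follow your new lab's schedule. In Legionella, a similar experiment needs special timing because cells without the adaptor IcmS break down DotL as they become stationary. That depresses Dot/Icm export broadly, so inducible reporters are assayed from late exponential cultures. Your effector travels through a type III system, which uses neither DotL nor IcmS. That reason for harvesting early does not apply.

Inoculate plants with equal numbers of each strain, collect nodules at the usual age, and normalize cAMP to nodule protein. Treat separate plants as your replicates. As always, check that the fusion accumulates and that bacterial numbers in the nodules are similar, since less protein or poorer colonization would also lower the signal.

Take the secretion-deficient value away from the other two, and express the chaperone mutant as a fraction of the parent. If that fraction is consistently small while expression and colonization are comparable, you have evidence that the chaperone promotes delivery. A second effector will help show whether its role is specific to yours.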